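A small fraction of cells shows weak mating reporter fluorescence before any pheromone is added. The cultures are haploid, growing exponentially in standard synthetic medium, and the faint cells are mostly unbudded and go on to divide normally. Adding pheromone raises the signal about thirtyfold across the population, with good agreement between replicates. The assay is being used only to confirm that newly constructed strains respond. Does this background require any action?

No, this is normal, and you can carry on. The mating pathway has some basal activity without pheromone, and it tends to be highest in G1, before cyclin-dependent kinase activity suppresses signaling at the start of the cell cycle. A few faint, unbudded cells that go on to divide are just what you'd expect.

A reproducible thirtyfold induction is ample to confirm that a strain responds. Keep running an untreated sample of each new strain alongside a known responder, using the same instrument settings, and score the fold change without gating out the faint cells. The background would only deserve another look if a particular strain became broadly bright, arrested or formed shmoos without pheromone.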